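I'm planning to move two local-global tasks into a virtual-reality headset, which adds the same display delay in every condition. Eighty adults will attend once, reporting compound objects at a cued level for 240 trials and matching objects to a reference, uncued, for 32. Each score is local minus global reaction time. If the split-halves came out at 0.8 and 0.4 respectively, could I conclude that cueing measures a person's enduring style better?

Headset lag is the usual worry, but a delay common to all conditions cancels in your subtraction. My concern is that all your replication sits inside one occasion. Influences that stay constant throughout a measurement escape its error estimate, however much they vary between measurements. In lifespan research, a drug can convincingly seem to slow aging in one mouse cohort and not the next, probably in part because husbandry shifts death times in ways that neither cohort's interval includes.

Your session is that single cohort. A participant's passing state would enter both halves and be credited to enduring style, so I wouldn't draw your conclusion.

On ordinary screens, split-half can order these tasks the opposite way to retest. Cued bias agrees well within a sitting yet retests at 0.3-0.4, probably because of such states. Uncued matching can reach about 0.7 even by reaction time, though the evidence is limited. Nor does your 0.4 set a ceiling: it would correct to 0.57, with an interval of roughly 0.3-0.75.

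For headsets, the reversal is only a suspicion. Bring everyone back after a week, repeat both tasks, and compare their retest correlations, bootstrapping participants for the interval.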